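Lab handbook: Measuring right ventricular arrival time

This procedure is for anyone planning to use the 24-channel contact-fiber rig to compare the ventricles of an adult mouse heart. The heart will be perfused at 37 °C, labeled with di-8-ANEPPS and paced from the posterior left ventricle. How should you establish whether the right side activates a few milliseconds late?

1. Acquire at 10 kHz to preserve upstroke shape.
2. Tag channels that rise quickly and then slowly. They are common over the right ventricle, and their half-amplitude times average about 2 ms late.
3. Retime all channels at the Savitzky–Golay derivative maximum. This finds the quick phase and removes about half the error.
4. Report both timings, so readers can see the criterion's contribution.
5. Because some error remains, accept a 1–3 ms delay on tagged channels as conduction only when the steepest downstrokes of matching unipolar electrograms confirm it.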